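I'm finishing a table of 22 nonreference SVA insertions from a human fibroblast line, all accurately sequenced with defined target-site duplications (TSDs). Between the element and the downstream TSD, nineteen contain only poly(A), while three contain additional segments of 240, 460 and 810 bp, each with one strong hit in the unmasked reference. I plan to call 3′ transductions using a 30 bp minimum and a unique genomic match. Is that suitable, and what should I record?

A 3′ transduction lies between the SVA and the insertion's downstream TSD, so the contents of that interval determine whether a filter can miss one. Length cutoffs lose events when the interval holds just a few extra bases, such as a parent's TSD. Uniqueness rules lose them when sibling copies in the reference produce several hits. Your intervals hold either plain poly(A) or hundreds of bases with a single hit, so neither rule discards a candidate. Go ahead with your plan.

1. Record the end of the consensus alignment and both TSD positions for every insertion, so readers can see which interval you examined.

2. Score the nineteen with only poly(A) as having no detectable 3′ transduction. They have no extra sequence to trace.

3. Apply your length and uniqueness criteria to the other three. For each, record the hit's coordinates, strand, identity and aligned length, and confirm that the alignment covers the segment apart from any tail.

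4. View each locus in a genome browser as a routine check that it is ordinary flanking DNA, and enter it as the origin.

5. Look immediately upstream for an SVA in the matching orientation, using the reference and your own insertion list. If one is present and its TSD appears in the transduced segment, name it as the source. If none is present, retain the call and write that the source was not identified. Source elements can be absent from the genomes you have.

6. Note whether any of the three share an origin, and count each insertion once.

If the alignments hold up, report three of 22, or about 14%, together with your criteria. Give the raw counts prominently, since so few insertions from one cell line provide only a loose estimate of the frequency elsewhere.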